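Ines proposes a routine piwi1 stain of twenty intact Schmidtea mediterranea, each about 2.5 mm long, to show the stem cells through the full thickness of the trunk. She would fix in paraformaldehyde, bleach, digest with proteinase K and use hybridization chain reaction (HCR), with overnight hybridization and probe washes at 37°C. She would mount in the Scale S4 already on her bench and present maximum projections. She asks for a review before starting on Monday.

The most serious problem comes at the end. Scale S4 destroys the HCR signal in small, bleached worms of this species, so Ines would have nothing to photograph. With that corrected, her warm washes would still leave only about a third of the signal available at 23°C. Her digestion also gives a dimmer, less even interior than treatment with DEEP-Clear S1, a depigmentation solution. These effects are established for piwi1 in such animals, even though their mechanisms are not, so she can revise the protocol directly.

She should prepare the worms with N-acetylcysteine killing, paraformaldehyde fixation, dithiothreitol reduction and methanol storage, followed by rehydration and formamide/peroxide bleaching.

On Monday, she should give them 30 minutes in S1 at 37°C and wash them in SSCT, which is 5× saline-sodium citrate containing 0.1% Triton X-100. The proteinase K can stay in the freezer, as it contributes nothing on top of S1. A 30-minute prehybridization and two hours in 10 nM probes follow, both at 37°C. Leaving the probes on overnight brings no noticeable benefit.

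The tubes should then leave the incubator for four washes of 30 minutes each, in HCR wash buffer at about 23°C. After an SSCT rinse and equilibration in amplification buffer, the worms spend the night at room temperature in 60 nM of each fluorescent hairpin.

On Tuesday, she should wash for over an hour in SSCT, allow ten minutes in 4% paraformaldehyde and ten in 0.125 M glycine, and wash once more. Either 80% glycerol or Fluoromount-G will serve for mounting.

Her figure needs single planes from the middle of the trunk, taken at constant settings, because bright outer cells can mask a faint core in a projection. With these revisions, I recommend that she stain all twenty and mount them in glycerol.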